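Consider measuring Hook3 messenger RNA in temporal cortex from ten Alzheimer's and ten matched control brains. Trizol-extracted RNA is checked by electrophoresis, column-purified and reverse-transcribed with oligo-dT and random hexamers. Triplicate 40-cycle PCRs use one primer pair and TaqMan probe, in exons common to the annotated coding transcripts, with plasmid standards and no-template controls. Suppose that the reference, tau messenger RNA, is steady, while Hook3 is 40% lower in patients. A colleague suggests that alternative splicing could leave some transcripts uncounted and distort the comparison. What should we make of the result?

Splicing could distort the comparison only if transcripts lacking the target sequence were both abundant and unequally represented in the two groups. The primers and probe lie in exons common to the annotated coding transcripts, so switching among those forms leaves the count unchanged. To produce the whole decrease, about 40% of the normally counted message would have to be diverted in patients into an unannotated or non-coding form lacking those exons. Nothing here suggests so large a shift, and even that would still represent a loss of the recognised coding transcripts.

The preparation deserves a similar check. Trizol and column purification can leave some genomic DNA, which no-template controls would not reveal and which could amplify if the assay does not span an intron. Similar carryover in both groups would, however, add background and tend to shrink the difference. A control without reverse transcriptase would show whether it contributes at all. Residual phenol or guanidine can inhibit the enzymes, but the column removes most of both, and general inhibition should also have lowered tau.

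Oligo-dT priming can under-represent sequences far from the poly(A) tail when post-mortem RNA is fragmented. To explain the result, patient RNA would have to be appreciably more degraded, with Hook3 affected much more than tau. Random hexamers reduce this positional bias, while the electrophoresis check and steady tau signal argue against such a large difference in quality.

The result is best read as it stands: Hook3 coding messenger RNA is about 40% lower relative to tau in the patients' temporal cortex. Because tau is mainly neuronal, its steadiness also argues against simple neuronal loss as the whole explanation. Splicing is an unlikely cause and does not warrant redesigning the assay. The measurement does not distinguish reduced transcription from faster decay, or establish that Hook3 protein falls.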